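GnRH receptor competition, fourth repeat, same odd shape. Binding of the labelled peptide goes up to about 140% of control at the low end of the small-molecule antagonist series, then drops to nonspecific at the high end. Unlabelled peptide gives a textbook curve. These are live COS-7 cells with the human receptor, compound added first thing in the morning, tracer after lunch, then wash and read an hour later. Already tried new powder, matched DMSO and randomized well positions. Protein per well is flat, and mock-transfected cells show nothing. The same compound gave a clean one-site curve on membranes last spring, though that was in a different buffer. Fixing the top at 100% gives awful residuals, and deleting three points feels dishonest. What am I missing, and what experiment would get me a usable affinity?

Your antagonist is most likely acting as a pharmacological chaperone. Much of the human GnRH receptor is retained inside cells, and hours with a permeant antagonist can bring more to the surface. Binding rises until competition wins. Peptide can't get in, and membranes can't traffic receptors.

For affinity, add compound and tracer together to untreated, chilled cells on ice or at 4°C, confirming equilibrium at two times, such as four and six hours. Cold suppresses receptor delivery to the surface, which blocking endocytosis alone would not do. Once the hump is gone, calculate Ki using a tracer Kd measured identically.

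To confirm rescue, pretreat for four hours at 37°C, wash thoroughly and look for increased Bmax. If the hump instead survives cold coaddition, test for allosteric enhancement by measuring tracer dissociation with and without compound. Membranes in your current buffer are the fallback.

Keep all the existing points, but don't extract a Ki from those curves.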